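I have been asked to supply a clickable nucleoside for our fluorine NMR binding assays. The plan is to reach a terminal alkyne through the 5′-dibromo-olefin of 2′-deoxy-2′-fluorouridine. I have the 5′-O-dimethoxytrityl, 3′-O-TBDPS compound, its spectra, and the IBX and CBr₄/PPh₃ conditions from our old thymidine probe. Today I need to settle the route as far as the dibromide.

What stands out is the free uracil NH on a 2′-fluoro sugar. Unlike thymidine, this combination can end up mostly as unreactive polar material, possibly because the base attacks the aldehyde. That explanation is unconfirmed, and I will pilot the route. With the trityl still attached, I will benzoylate N3 using 1.5 equivalents of benzoyl chloride and 1.8 equivalents of diisopropylethylamine in pyridine (room temperature, 3–4 hours). Then I can uncover the alcohol, verify loss of the NH by NMR, and apply our old conditions, which should deliver about half the theoretical dibromide.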